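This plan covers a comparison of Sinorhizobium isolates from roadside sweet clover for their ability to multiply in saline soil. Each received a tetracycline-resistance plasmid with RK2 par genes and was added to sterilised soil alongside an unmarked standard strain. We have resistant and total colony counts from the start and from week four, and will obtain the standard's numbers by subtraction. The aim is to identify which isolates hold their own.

Wild isolates can shed even par-stabilised plasmids, and subtraction credits those cells to the standard. Half retention makes an equal competitor appear threefold worse. Before ranking, we will incubate each marked isolate alone in the same soil for four weeks, plate without antibiotic, and patch at least 100 colonies onto tetracycline. The fraction that grows is r. If r is near one, the counts stand. Otherwise, we will identify sensitive colonies from the mixtures by strain-specific PCR or, failing that, approximate true counts by dividing resistant counts by r before subtracting.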